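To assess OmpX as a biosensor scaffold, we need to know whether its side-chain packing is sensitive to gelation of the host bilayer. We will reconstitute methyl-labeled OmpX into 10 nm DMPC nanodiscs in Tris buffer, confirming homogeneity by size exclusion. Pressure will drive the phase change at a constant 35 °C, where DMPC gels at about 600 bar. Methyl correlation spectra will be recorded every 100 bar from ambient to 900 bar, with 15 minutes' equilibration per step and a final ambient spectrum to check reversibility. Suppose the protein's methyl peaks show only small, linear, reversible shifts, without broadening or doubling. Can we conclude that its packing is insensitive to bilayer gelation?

Your inference depends on the low- and high-pressure spectra sampling fluid and gelled lipid, respectively. Pressure also compresses the protein directly, but over this range that usually gives just the small, linear shifts you describe, and it is unlikely to cancel a sigmoidal response at every methyl. Tris has a small ionization volume, so pH drift is minor. Fifteen minutes should dissipate compression heating, and your final spectrum covers irreversible damage.

The state of the lipid is less certain. Bulk DMPC melts near 24 °C, and its transition rises by roughly 20 °C per kbar, so your 600 bar figure is essentially the bulk value. At 900 bar you would be only about 6 to 8 °C below that transition. This is ample for vesicles, which gel sharply. However, a 10 nm disc has only about 8 nm of bilayer inside its belt, and a barrel 2 to 3 nm wide leaves room for roughly three rings of lipid. Most of those lipids touch either OmpX or the scaffold. Such confinement broadens and shifts the transition, and boundary lipids may never gel fully.

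Your sweep could therefore produce only partial, gradual ordering. A protein that responds to lipid order would then also show small, linear, reversible shifts, which you could not distinguish from compression. Size exclusion establishes homogeneity but says nothing about phase.

So no, the protein peaks alone would leave a substantial risk of a false negative. Record a one-dimensional proton spectrum of the lipid acyl chains in the same sample at each pressure, looking for the marked broadening and intensity loss of gelation. If that transition runs to a plateau while the methyl peaks continue linearly through it, you can conclude that packing at the labeled sites is insensitive to gelation in these discs. Otherwise, the question remains open.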